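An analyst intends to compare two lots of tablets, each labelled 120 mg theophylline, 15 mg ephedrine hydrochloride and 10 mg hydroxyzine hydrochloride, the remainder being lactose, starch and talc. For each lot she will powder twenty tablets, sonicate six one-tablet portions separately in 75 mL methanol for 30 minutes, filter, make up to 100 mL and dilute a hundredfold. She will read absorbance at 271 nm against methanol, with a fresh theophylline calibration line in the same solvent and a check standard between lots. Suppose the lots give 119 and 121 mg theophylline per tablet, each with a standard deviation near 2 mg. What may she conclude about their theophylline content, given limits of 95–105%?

Let's follow the theophylline from powder to cuvette. We put 120 mg into 75 mL, or 1.6 mg/mL, comfortably below its solubility in methanol. It is stable there, and thirty minutes of sonication should extract it from a fine powder. Some solution stays in the filter and residue, with each unrinsed millilitre costing about 1.3%, so we rinse while making up to volume. Any small remaining loss would put the true values slightly higher, where we have room. Dilution gives 12 µg/mL and an absorbance of roughly 0.65, which is easy to measure.

What travels with it? Talc and starch stay on the filter. A little lactose dissolves, but it has essentially no absorbance at 271 nm, and any escaping fines are diluted a hundredfold. To move either result outside the limits, we would need a bias of about 4%, or roughly 0.025 absorbance units, which these excipients cannot plausibly supply.

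The other drugs do dissolve, reaching 1.5 µg/mL for ephedrine hydrochloride and 1 µg/mL for hydroxyzine hydrochloride. Their simple benzene rings absorb weakly here, together adding perhaps 0.002 units, well under 1% of our signal.

She may conclude that both lots meet the 114–126 mg limits for mean theophylline content, at 99.2% and 100.8% of label. The 95% confidence intervals are about 117–121 and 119–123 mg. The difference is about 2 ± 2.6 mg, so we have no clear evidence that the lots differ. Because the powder was pooled, this does not assess tablet-to-tablet uniformity.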